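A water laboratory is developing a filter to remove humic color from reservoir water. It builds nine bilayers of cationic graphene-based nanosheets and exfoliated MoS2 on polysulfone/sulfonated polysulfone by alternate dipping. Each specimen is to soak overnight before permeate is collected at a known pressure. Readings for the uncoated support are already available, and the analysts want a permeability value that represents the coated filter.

Permeability equals volume/(area × time × pressure). If a fraction f of the surface is uncovered, parallel flows give approximately P = fP(bare) + (1 − f)P(coated). The reading therefore represents the coated filter only when f is near zero. Keeping specimens continuously wet does not ensure that, because never-dried films can peel during soaking. Complete drying instead collapses the support's pores, lowering both terms. It follows that drying should be partial, about 10 minutes at 60 °C before soaking, which costs roughly a fifth of P with nanosheet spacers. Adhesion evidence is only visual, so inspect soaked specimens for gaps.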